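Gene deletion is meant to reveal which compound a bacterium uses against its rivals. But deleting a gene for pyoverdine, an iron scavenger, can also abolish a separate antimicrobial, possibly through shared machinery, so pyoverdine gets undeserved credit.

Likewise, deleting noncoding DNA to test whether it regulates a gene can remove transcription stop signals. RNA then runs into that gene, possibly changing its expression and imitating lost regulation. Both deletions remove two things while only one is counted.

**Exercise**

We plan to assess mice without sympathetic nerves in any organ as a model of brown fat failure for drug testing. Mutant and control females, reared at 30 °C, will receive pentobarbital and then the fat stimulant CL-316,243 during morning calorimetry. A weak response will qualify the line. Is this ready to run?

**Solution**

This lesion also reaches beyond its target, so two losses may be read as one. Nerves to fat correspond to pyoverdine, and support for the heart and lungs to the overlooked antimicrobial. Without that support, oxygen delivery probably falters under anesthesia, and the line could qualify falsely.

Revise the plan, because pentobarbital can make these mice respond poorly despite healthy brown fat. Test them awake at 33 °C, with 90 minutes of acclimation and a saline injection to measure handling effects. After they settle, give CL-316,243 at 1 mg/kg subcutaneously and record for three hours. Accept the model only if respirometry on freshly digested fat, with depot mass and UCP1, confirms a tissue defect.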